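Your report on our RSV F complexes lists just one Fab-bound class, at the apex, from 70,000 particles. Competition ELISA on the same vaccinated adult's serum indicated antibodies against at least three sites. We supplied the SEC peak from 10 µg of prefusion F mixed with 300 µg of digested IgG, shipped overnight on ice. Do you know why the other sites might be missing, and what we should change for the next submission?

The likeliest explanation is that Fabs against the other sites were too scarce or dissociated before staining. SEC removes the free Fab that keeps sites occupied, so a night in transit as a dilute complex favors the slowest off-rates. Competition ELISA uses bivalent IgG and can detect antibodies that wouldn't survive this. Your input was also on the low side, since 300 µg of IgG yields at most 200 µg of Fab, only a small fraction of it specific for F.

We may also have missed minor classes. With 70,000 particles, a dominant apex class can hide sites with low occupancy, particularly if views are limited. We should first reclassify the existing data with symmetry expansion and masks over the sides of the trimer, which costs you no sample.

The ELISA may also overcount sites, because bound IgG can block neighboring epitopes. Apex antibodies can compete with site V probes, for example, although they would less readily explain site IV competition. Repeating the assay with your Fab preparation is the quickest bench check. If competition disappears at a dose equivalent to the IgG, suspect weak monovalent binding or poor Fab recovery. If it persists at distant sites, losses during SEC and shipping, or classification, become more likely.

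For the next submission, please send the Fab and F separately so that we can complex them, run SEC and stain straight away. Aim for about 1 mg of purified Fab per 10 to 15 µg of F, with a measured concentration and a nonreducing gel, plus some spare F for an unliganded control. We would aim for 150,000 to 200,000 particles. Alternatively, stain grids immediately after your own SEC and ship them dry at room temperature.

If the sites are still missing, the fallback is light crosslinking before SEC, starting around 0.05% glutaraldehyde for 10 minutes in PBS and quenching with Tris. Include an uncrosslinked half for comparison, since fixation can alter the trimer.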